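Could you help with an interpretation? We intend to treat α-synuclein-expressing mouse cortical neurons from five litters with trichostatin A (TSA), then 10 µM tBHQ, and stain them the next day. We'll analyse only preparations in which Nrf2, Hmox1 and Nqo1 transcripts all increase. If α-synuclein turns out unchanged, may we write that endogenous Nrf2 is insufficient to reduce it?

Reviewers will ask whether the pathway was really switched on, and your transcript criteria answer that. However, you would be judging a pathway through a single chemical with effects of its own. Where those work against the outcome, even verified activation can end in a false negative.

At your dose, tBHQ stresses neurons independently of Nrf2. Since oxidative stress fosters α-synuclein aggregation, it may neutralise the benefit, and you would blame Nrf2 for the drug's shortcoming.

The mechanism is uncertain, but tBHQ can induce those targets without reducing α-synuclein, whereas TSA followed by CDDO-TFEA does reduce it. You could conclude only that your pairing failed. Compare the activators over 8 hours, asking which induces less Jun in pure neurons at equal Srxn1 induction in astrocytes. CDDO-TFEA at 250 nM should rival 50 µM tBHQ while sparing the neurons. Confirm that, including survival at 24–48 hours, then test your hypothesis with 24 hours of CDDO-TFEA after TSA.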